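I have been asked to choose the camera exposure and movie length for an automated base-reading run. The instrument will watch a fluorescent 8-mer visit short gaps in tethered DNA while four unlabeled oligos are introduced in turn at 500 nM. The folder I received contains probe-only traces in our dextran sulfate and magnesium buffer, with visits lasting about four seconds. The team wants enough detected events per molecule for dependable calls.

My first thought is to keep four seconds and simply budget for fewer arrivals. But a matched oligo at this concentration can also end visits early, with no designed toehold. I could choose an exposure that misses many of them.

I therefore need matched and single-mismatch titrations from zero to 600 nM before fixing any settings. Other groups do not consistently see shortening, so our own buffer must decide this.

I will fit dwells at each concentration C, taking the population-weighted mean if there are two components, and try 1/τ = 1/τ₀ + kC, with τ₀ from probe alone. If the curve is flat, blocking will do.

I will then set the exposure several times shorter than the dwell at 500 nM and see whether faster frames reveal more events. Movie length will be the required event count divided by the separately measured frequency. A closing probe-only movie will reveal site loss. Finally, I will confirm on known targets that the matched oligo gives the fewest localizations per molecule.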